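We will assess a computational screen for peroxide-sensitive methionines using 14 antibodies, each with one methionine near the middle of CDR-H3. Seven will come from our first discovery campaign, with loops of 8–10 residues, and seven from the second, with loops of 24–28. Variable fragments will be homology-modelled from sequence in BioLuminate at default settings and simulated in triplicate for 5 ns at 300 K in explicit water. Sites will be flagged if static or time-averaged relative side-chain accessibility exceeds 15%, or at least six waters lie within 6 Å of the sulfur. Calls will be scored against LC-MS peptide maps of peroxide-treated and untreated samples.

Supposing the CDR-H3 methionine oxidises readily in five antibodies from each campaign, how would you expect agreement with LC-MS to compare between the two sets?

Homology modelling relies on similar known structures, which constrain CDR-H3 loops of 8–10 residues reasonably well but those of 24–28 very poorly. Triplicate 5 ns runs mostly relax side chains without refolding the loop, so all three exposure criteria inherit the starting guess.

I would therefore expect better agreement with LC-MS in the first campaign. Long-loop models may bury reactive methionines or expose protected ones. Their score could still look respectable, since flagging everything gets five of seven right, and such small sets may obscure the gap. Report sensitivity and specificity by campaign, and use experimental structures or diverse, extensively sampled loop models before blaming long-loop errors on the exposure criteria.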